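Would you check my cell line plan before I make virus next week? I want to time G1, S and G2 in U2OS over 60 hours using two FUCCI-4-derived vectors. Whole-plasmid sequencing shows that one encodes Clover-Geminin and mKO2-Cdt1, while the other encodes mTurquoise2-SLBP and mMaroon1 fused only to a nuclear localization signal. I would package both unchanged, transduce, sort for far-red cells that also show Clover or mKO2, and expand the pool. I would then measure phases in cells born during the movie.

Your far-red protein carries only a nuclear localization signal, so you can package these vectors as they are. The concern with the original FUCCI-4 set is H1-Maroon1, a linker histone fusion that, on limited evidence, can impair U2OS proliferation when stably expressed from lentivirus. That fusion is worth deleting before an interphase timing experiment. Your sequencing shows that it is absent, and an always-visible nuclear color will be useful for sorting and tracking.

1. Package the two vectors in separate preparations and transduce healthy U2OS cells with both. Keep an untransduced flask for setting gates and comparing growth.
2. Let expression settle, and bring an asynchronous culture to the sorter at least 48 hours after its last split. Use single-color controls to correct spillover.
3. Collect live, single, far-red-positive cells that also show Clover or mKO2, as you proposed. Far-red identifies one vector, and either of the other colors identifies the second. Use a broad gate around the main population.
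4. Expand the pool and freeze vials at an early passage. As a routine precaution against drift, return to a fresh vial and re-sort within a month.
5. Outline nuclei in the far-red channel and subtract local background from a surrounding ring. Review each division, because this marker disperses when the nuclear envelope breaks down and will not show chromosome condensation.
6. Time each cell from its birth. Geminin is low in G1, intermediate in S and highest in G2. Falling Cdt1 helps place the start of S, and SLBP declines as cells head toward mitosis. Record any tracks that end before a phase is complete.
7. Make the ordinary checks for a new reporter line by comparing doubling time with the untransduced flask, matching phase calls to DNA content and running one 60-hour pilot.

If those checks are satisfactory, begin your experiment with this pool.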